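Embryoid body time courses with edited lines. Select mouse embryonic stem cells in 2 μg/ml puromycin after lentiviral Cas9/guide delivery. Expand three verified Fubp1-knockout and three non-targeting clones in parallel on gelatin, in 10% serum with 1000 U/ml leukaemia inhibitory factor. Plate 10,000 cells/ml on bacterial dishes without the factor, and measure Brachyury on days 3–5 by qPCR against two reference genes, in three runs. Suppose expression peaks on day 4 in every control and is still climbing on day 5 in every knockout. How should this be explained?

Think of what one of your cells experiences. It leaves gelatin, loses leukaemia inhibitory factor, joins an aggregate and spends the next days leaving pluripotency before Wnt and Nodal signals switch on Brachyury. Carried-over factor could hold it back, but both genotypes get the same transfer and dilution. Selection and cloning are also shared and long past, and a clonal quirk is unlikely to sort three against three.

A knockout cell might instead find itself in a smaller, slower-growing aggregate, where inducing signals build up later. Shifting the peak by a day or more would probably take a noticeable size difference, which you would see in the dishes. Nothing you describe suggests one, and it would still be a consequence of losing Fubp1. At harvest, prompt lysis takes minutes, far too little time to create this shift.

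The best explanation is that loss of FUBP1 delays Brachyury induction, and thus differentiation towards primitive streak and mesoderm, by at least roughly a day. Your controls have passed through the transient Brachyury-positive state while the knockouts are still entering it, so a higher knockout value on day 5 would not mean more mesoderm. Extend sampling to days 6 and 7 to find the knockout peak and its height. These data do not establish that FUBP1 acts directly on Brachyury.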